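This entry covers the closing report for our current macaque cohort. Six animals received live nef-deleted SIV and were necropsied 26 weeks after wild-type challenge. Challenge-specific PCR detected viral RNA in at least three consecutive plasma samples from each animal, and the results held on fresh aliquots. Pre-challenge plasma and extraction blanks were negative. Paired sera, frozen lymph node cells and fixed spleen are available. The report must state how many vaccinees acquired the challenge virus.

1. Check whether any animal lacks challenge viraemia. In such animals, late negative PCR can conceal a controlled infection, which warrants testing node T cells against challenge-only Nef peptides and staining for wild-type Nef. Here every animal was repeatedly positive, so the ordinary PCR reading answers the question.

2. File the assay controls with the results. Negative pre-challenge plasma supports the assay's ability to distinguish challenge virus from vaccine, while clean blanks and repeat aliquots argue against contamination.

3. Complete the routine strain-specific PCR on tissue DNA and cell-associated RNA. This shows where virus remained at necropsy. A negative tissue does not undo earlier confirmed viraemia.

4. Compare anti-p27 titres in the paired sera. A rise offers corroboration, although the classification does not require one.

5. Record all six as overtly superinfected. Describe viral loads separately, since a vaccine may limit replication without preventing infection.

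6. Leave the spare cells and spleen blocks in storage. Nef assays could not change any animal's status, so this report does not need them.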